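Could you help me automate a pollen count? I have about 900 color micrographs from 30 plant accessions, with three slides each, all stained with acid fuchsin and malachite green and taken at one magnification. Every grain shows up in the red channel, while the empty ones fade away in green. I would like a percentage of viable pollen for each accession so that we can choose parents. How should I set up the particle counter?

The setting that deserves most care is the minimum particle area, which you should choose separately for each channel. A shared value has to be low to catch aborted grains. In some genotypes, however, viable grains bear small fuchsin-stained balloons, probably cytoplasm forced out during staining. These pass a low cutoff in green and add nothing in red. With f counted balloons per viable grain, your result is the true value times (1 + f), and all three slides can agree on it.

1. Browse raw images of every accession, noting any balloons.
2. Split the channels and threshold red and green independently. Dilate, fill holes, erode, and run a watershed to separate touching grains.
3. Label aborted grains, viable grains, and balloons by eye across accessions, and measure their areas.
4. Put the red minimum beneath the smallest aborted grains. Put the green minimum just beneath the viable grains of your smallest-grained accession. Aborted grains still enter the total through red.
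5. Leave the maximum area generous and the circularity broad, such as 0.40–1.00.
6. Count roughly 1,000 grains per sample, using fields of about 30–280. Add up each channel's counts and report 100 × green total / red total.
7. Draw the detections over the originals. Each green one should be an entire grain that was also found in red.
8. Repeat the green count with the low minimum and examine the objects that make the difference, particularly where one accession shifts more than others. The raised cutoff's benefit has not been measured in isolation, so this tells you its worth in your material.
9. Compare with manual percentages within each accession, because a good overall correlation can conceal one biased genotype.

If balloons and viable grains overlap in area, count that accession manually. Before settling on parents, remember that a stained grain will not necessarily germinate.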